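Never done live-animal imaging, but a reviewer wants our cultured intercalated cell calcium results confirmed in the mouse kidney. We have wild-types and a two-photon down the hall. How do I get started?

Start by finding a collaborator who already does intravital kidney imaging, and talk to your microscope manager and vet about animal approval. Learning alone takes months, and your cells are a hard target: collecting ducts are sparse within the roughly 100 micrometres you can image well, and dyes load them unevenly and won't identify intercalated cells.

Check the reviewer's wording first. If native tissue would do, I'd use freshly isolated, split-open collecting ducts from your wild-types. Load with about 2 to 5 micromolar Fura-2 AM or Fluo-4 AM for 30 to 45 minutes, apply your stimulus, and identify cells afterwards by staining for V-ATPase and aquaporin 2. That is realistic within a revision, and you can ask the editor in advance.

If it must be in vivo, use mice expressing GCaMP in intercalated cells, for example through Atp6v1b1-Cre, ideally borrowed from a collaborator. Under isoflurane at about 1.5%, with analgesia and body temperature at 37 °C, expose the left kidney through the flank and steady it in a cup. Image at about 920 nm and 1 to 2 Hz, with a red dextran to confirm blood flow. Record five minutes of baseline, then equal periods after vehicle and stimulus, since spontaneous peaks can mimic a response. Finish with a positive control, and use around five mice.

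If you're limited to wild-types, have your collaborator deliver Rhod-2 AM by tubular or interstitial micropuncture, because injection under the capsule barely labels collecting ducts. You would need to confirm loading and identify intercalated cells separately. Either way, practise on wild-types first, and request an extension now.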